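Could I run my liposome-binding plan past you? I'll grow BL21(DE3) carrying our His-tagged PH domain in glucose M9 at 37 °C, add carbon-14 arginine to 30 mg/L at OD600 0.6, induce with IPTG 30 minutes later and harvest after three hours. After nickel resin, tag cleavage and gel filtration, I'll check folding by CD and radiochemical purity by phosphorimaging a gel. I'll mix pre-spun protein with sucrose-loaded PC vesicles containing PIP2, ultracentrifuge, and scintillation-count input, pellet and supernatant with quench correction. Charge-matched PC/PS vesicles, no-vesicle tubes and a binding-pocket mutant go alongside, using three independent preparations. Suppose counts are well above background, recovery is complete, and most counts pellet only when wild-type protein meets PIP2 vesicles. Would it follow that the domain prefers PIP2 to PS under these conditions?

Start with what a count represents. E. coli can metabolize arginine, so some carbon-14 may end up in polyamines or other amino acids. That would matter if we were assigning label to particular residues, but here we only need it to travel with the domain. Nickel purification and gel filtration remove small metabolites, and the phosphorimage checks for labeled protein contaminants. Carbon-14 also leaves the binding chemistry essentially unchanged.

Could uneven labeling distort the comparison? The wild type and mutant might have different specific activities, as might separate preparations. However, we measure each pellet as a fraction of its own input, and the same wild-type stock meets both kinds of vesicle, so that factor drops out. Quenching would not drop out automatically, because pellets and supernatants differ in lipid and sucrose content, but you correct for it. Complete recovery also argues against hidden losses on tube walls.

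Next we ask whether protein could pellet without binding. Pre-spinning and the no-vesicle tubes cover spontaneous aggregation, while the pocket mutant makes nonspecific trapping or precipitation on PIP2 membranes unlikely. Tag cleavage removes a possible source of attraction to anionic lipid. Poor sedimentation of the PS vesicles could mimic weak binding, but with the same sucrose loading and a PC base, we have no particular reason to expect a difference large enough to explain this result. Charge matching addresses simple electrostatic attraction. PIP2 still concentrates its charge on fewer headgroups, but that is part of what the domain may recognize.

I would go ahead as planned. If most counts pellet only with wild-type protein and PIP2 vesicles, we can be quite confident that the domain prefers PIP2 to PS at these lipid compositions and in this buffer, and that the preference depends on the pocket. The risk of an artifact producing that whole pattern looks low, and your wording rightly stops short of claiming an affinity or selectivity over other phosphoinositides.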